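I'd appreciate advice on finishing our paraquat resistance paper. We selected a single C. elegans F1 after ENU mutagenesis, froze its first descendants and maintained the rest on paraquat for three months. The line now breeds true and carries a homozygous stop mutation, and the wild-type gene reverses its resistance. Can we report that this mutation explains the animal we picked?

Reporting one gene now could miscount the founder's causal mutations. Your stop looks recessive, so that F1 may have needed a second heterozygous mutation, in an essential gene, which disappeared once the stop became homozygous.

Sequence the frozen first descendants against the parent. Keep heterozygous calls, including low-fraction ones and those missing today. Recreate the stop, and if one copy reproduces the founder's resistance, publish. Otherwise, test mapped partners by comparing many double and single heterozygotes at your original dose. This route is sparsely documented, so claim it only if the doubles alone survive.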